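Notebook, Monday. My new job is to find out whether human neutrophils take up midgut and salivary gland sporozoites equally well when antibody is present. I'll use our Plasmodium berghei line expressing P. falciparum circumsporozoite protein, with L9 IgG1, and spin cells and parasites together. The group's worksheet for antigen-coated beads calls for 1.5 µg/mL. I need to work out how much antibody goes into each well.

I can't borrow the worksheet's number. Beads barely register under 100 ng/mL, yet L9 gets live sporozoites of this line engulfed efficiently at just 5 ng/mL. At the bead dose, both populations might plateau and look falsely alike. I also don't know that the two stages share a curve, or which side of 5 ng/mL their midpoints fall on. I'll begin at 5 ng/mL, giving each population its own Fc-silent N297G control. Then I'll titrate both from 125 to 0.04 ng/mL, keep one 1 µg/mL point, and compare the curves.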